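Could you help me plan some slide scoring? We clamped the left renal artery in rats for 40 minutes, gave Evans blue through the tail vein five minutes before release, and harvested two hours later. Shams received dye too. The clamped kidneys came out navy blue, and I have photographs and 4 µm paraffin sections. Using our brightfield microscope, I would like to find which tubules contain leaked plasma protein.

Counting blue tubules could report almost no leak where albumin is widespread, because escaped dye can be invisible in thin sections even from navy kidneys. Immunostain for albumin instead, quenching endogenous peroxidase and including shams and an injured no-primary control. Report, by zone, the percentage of tubules with luminal or diffuse cytoplasmic staining, excluding vessels and small reabsorption droplets.

Your photographs document gross leak, while blue red cells in unstained sections mark blood that arrived during reperfusion. Evidence for the dye's invisibility is limited, so compare adjacent immunostained and unstained sections yourself.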